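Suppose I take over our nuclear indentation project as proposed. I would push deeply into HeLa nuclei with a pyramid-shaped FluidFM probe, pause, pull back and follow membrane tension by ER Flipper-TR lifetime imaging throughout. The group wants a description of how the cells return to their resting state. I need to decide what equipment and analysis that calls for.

The pyramid is the part to change. Just after it pulls out of a deep indentation in HeLa, lifetime goes up again at the contact site, envelope and ER. Calling that period a return to rest would misdescribe it. Sharpened cylinders avoid the increase, leaving lifetime flat or a little lower.

I'll take repeated images under load, one immediately after retraction and more later. For each cell and region, I'll subtract the last value in contact from the first one afterwards, then judge the difference against the drift and noise under load.

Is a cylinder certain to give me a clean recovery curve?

No. It avoids the withdrawal rise, but it deforms the nucleus more and punctures at a lower force, so I may be watching a pierced nucleus. Nor is behaviour established across retraction speeds, which is why I'll check the step on our instrument.

I'll use a sharpened cylinder with one hold time and one retraction speed, and describe the results without assuming that the membranes stayed intact.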